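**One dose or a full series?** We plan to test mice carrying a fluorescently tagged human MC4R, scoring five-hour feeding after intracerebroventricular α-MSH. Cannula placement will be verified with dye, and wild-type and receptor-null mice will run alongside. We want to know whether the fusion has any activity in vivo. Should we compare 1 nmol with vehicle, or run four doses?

**Best answer:** Most people would worry about a missed ventricle mimicking a dead receptor, but your dye check covers that.

A subtler concern is judging function from one strong stimulus. Once a response tops out, weak and healthy systems look alike, and a humanized MC4R that fails at about 40 pmol can pass at 200 pmol. That may well happen in your mice. However, it misleads only someone who needs to distinguish weakened from normal, and for you both mean "yes, it has activity".

Use 1 nmol against vehicle, which gives even a feeble receptor a good chance to show itself. If feeding falls in the knock-ins and not in the nulls, report that the fusion retains activity.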